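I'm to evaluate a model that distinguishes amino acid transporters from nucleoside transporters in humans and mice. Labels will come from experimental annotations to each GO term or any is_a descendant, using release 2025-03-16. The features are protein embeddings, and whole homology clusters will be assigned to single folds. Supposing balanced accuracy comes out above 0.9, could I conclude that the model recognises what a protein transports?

Leakage between close relatives would be most people's objection, but the clusters stay within folds.

What concerns me is that the answer key is generated by inheritance between categories. A wrong link in such a scheme corrupts training and test labels alike, so a model can score well by reproducing the mistake.

My key would contain one. This release makes glutamate-gated ion channels (GO:0004970) a kind of amino acid transporter (GO:0015171), although only the gating involves glutamate and the current is carried by inorganic ions. Experimental codes support the protein's own term and say nothing about that is_a link. Calling a receptor a transporter would therefore be marked correct. A high score would show agreement with GO, and I'd be overstating it as recognition of cargo.

Before training, I'll compare every contributing term's definition with my requirement that the substrate crosses the membrane. I'll remove GO:0004970 with its descendants, then rebuild the classes from direct annotations, sparing proteins with independent, valid support. A table of families should show the receptors gone and established transporters retained. I'll interpret only the score on those labels, and keep the correction whether that score rises, falls or barely moves.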